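How can a correct measurement support a false claim?

Put a polymer in sewage sludge, and most of its dissolved carbon may vanish. You announce that microbes ate it, but their oxygen use says they ate much less. The remainder has probably stuck to sludge or glass.

Or add a ligand to a protein and DNA, and watch more free DNA appear on a gel. You announce weaker binding, but the ligand may simply have kept the mixture from clumping. Both times, one process gets the credit for two.

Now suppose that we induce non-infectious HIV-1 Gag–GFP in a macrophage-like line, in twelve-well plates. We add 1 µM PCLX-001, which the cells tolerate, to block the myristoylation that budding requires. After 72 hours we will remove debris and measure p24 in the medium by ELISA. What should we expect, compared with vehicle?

Again, there is more than one route to our number. Budding is the route we care about, like digestion or unbinding. Soluble release is the uninvited one, so p24 will overstate budding.

No analogy tells you by how much. You have to know that in this line p24 actually rises, about threefold, while particles become undetectable. Unassembled Gag apparently gets out, by an unknown route. So measure twice. Clear the medium at 3,000 g for ten minutes, and assay an aliquot for total p24. Send the rest through 20% sucrose at 120,000 g for an hour in the cold, and blot equal shares of the pellets. Expect the ELISA to go up and the band to disappear, and judge particle release by the band.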